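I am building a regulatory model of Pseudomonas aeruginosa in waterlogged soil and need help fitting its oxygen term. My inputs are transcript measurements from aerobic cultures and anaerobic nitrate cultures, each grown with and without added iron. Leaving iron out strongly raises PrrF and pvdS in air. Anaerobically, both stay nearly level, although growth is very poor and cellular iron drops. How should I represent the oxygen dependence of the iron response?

A quick fit would conclude that the response requires oxygen, and could wrongly silence it throughout your anoxic soil. Nitrate-respiring cells can induce both transcripts strongly, but omission tends to stall them without doing so. Your growth and iron measurements cannot establish that they were responding.

Replace that comparison before fitting anything:

1. Use medium with 10 mM nitrate, 5 µM Fe(II), 1 mM calcium, 6 µM zinc, 0.3 µM manganese, and copper and nickel at 0.1 µM each.
2. Add the Fe(II)-sequestering protein calprotectin at 0, 10, or 20 µM, keeping buffer constant. Other groups' outcomes are mixed, so treat this as a test in your strain.
3. Grow replete inocula from OD600 0.05 for roughly 8 hours at 37°C in sealed, purged, acid-washed vials, with aerated counterparts.
4. Select the lowest dose at which PrrF and viable counts both increase. Confirm feoB and phuR induction, and higher nirS anaerobically.

Estimate the oxygen term from those matched cultures. Inspect znuA and mntH2 as well, since calprotectin's effects on other metals could otherwise enter your iron parameters.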